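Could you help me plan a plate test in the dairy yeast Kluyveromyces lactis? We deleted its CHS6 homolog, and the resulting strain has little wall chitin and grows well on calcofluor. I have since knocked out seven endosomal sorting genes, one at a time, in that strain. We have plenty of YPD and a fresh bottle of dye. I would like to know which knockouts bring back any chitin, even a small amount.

Switch the plates to synthetic complete medium buffered at pH 7.0, with about 50 µg/mL calcofluor. In Saccharomyces cerevisiae, YPD at that dose can leave a partly restored strain looking fully resistant. Doubling the dose on YPD can inhibit sorting mutants that have gained no chitin. Cells reportedly make more chitin on synthetic medium, which may bring small gains into view.

For one liter, sterilize 6.7 g yeast nitrogen base, complete supplements, 20 g glucose and 20 g agar in 900 mL. Cool, add 100 mL of sterile 0.7 M potassium phosphate, pH 7.0, and then add the dye, which precipitates without buffer. Pour some plates without dye too.

Spot tenfold dilutions of the knockouts, their parent and wild type, and read them after two and three days at 30°C. Keep any knockout that the dye repeatedly inhibits more than the parent.

This advice rests on limited evidence from another species, so pilot a few doses first. Measure chitin directly in candidates and doubtful negatives to check that the plates track it in K. lactis.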